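How far can a number travel from the conditions that produced it? Measured as purified proteins, monomeric StayGold fluorescent markers seem to need less laser power than the older mNeonGreen. In young zebrafish embryos, for unknown reasons, they are no brighter, so images come out underexposed. Any calibration can mislead like this when its subject changes surroundings.

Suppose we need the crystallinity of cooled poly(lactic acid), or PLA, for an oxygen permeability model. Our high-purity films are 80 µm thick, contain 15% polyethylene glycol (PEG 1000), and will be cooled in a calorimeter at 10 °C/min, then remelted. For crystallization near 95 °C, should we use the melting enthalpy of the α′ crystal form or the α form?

The customary choice, α′ below 100 °C, comes from pure material, and borrowed rules make newcomers resemble their source. Pure PLA is our purified protein, and the blend our embryo. Here, however, diffraction has identified the discrepancy: PEG lets α form at lower temperatures. Dividing by 81 J/g for α′ instead of 106 J/g would turn 30% crystallinity into 39%, feeding the model crystals that do not exist.

Use α for cooling. Neither a peak below 100 °C nor a release of heat just before melting establishes what cooled films contain, since a little α′ can grow unnoticed during reheating. Divide the heat needed to melt the crystals, per gram of PLA, by the α enthalpy at the same temperature, and count reheating gains separately as α′.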